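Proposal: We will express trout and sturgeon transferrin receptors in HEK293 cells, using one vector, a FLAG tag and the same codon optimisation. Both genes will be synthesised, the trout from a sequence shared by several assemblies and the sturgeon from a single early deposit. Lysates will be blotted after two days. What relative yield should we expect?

Review: One side of this comparison rests on a sequence read only once. Synthesis reproduces any mistake in such a record, and a mistake that keeps the reading frame can give a full-length protein that barely accumulates. If the sturgeon entry has one, you could see a faint band and blame the species.

That is only a suspicion here, but it happens with rhesus lymphocryptovirus glycoprotein H. Its RefSeq version has a probable assembly error near residue 614 that preserves the frame, removes a cysteine and severely impairs expression. Matched constructs therefore justify no prediction yet. Obtain an independent sturgeon sequence, from tissue cDNA if necessary, and align both versions with several homologues, residue by residue. Look for mismatches beside gaps, missing cysteines and new prolines, then order the version supported by both reads and conservation.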